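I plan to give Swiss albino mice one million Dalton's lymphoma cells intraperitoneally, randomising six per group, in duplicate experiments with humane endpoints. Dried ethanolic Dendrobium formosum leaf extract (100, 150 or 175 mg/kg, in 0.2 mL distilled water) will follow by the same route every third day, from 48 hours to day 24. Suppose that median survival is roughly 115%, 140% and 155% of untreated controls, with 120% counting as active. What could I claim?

The first thing I'd examine is the vehicle, because your controls are untreated and distilled water can lyse cells in the cavity where this tumour grows. At 48 hours there is little ascites, so 0.2 mL could briefly lower the local osmolality, although water equilibrates quickly and later injections will be diluted by accumulating fluid. To explain your result, it would have to extend survival by 40 to 55%.

Your own dose series argues against that. Every treated group gets the same volume on the same schedule, yet the lowest dose reaches only 115%. Unless that dose is itself shortening life, which is unlikely when higher doses do better, water and injections account for at most about 15 percentage points. More extract also makes the solution slightly less hypotonic, so osmotic killing would run against the trend. Even using the lowest dose as the baseline, the upper two give roughly 122% and 135%. A water-only group would sharpen the estimate, but is unlikely to overturn the activity.

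The other limit is that you deliver the extract directly onto the tumour cells. For a 25 g mouse, the injected concentration is roughly 12 to 22 mg/mL, so local cytotoxicity or peritoneal inflammation could supply much of the benefit. That would still be an effect of the extract, but it wouldn't establish systemic efficacy.

If both experiments agree, you can claim that intraperitoneal Dendrobium formosum ethanolic leaf extract prolongs survival dose-dependently in mice bearing ascitic Dalton's lymphoma. The 150 and 175 mg/kg doses meet your activity criterion, increasing median survival to the humane endpoint by about 40% and 55% over untreated controls, while 100 mg/kg falls short. Describe it as activity with early, local treatment, leaving mechanism, tumour selectivity and efficacy by other routes open.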